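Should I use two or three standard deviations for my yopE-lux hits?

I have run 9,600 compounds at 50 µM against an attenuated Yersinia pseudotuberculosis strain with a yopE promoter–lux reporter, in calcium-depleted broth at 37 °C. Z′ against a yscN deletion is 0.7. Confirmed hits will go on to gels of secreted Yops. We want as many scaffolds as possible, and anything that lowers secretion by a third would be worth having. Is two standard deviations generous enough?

Neither cutoff is likely to deliver those compounds. Rescreen all 9,600 by measuring secretion itself.

Your light falls when blocked secretion feeds back on transcription, and that seems to take a block of roughly 70% or more. A well that has lost a third of its secretion can be as bright as vehicle, so relaxing the cutoff mostly admits noise. Your Z′ describes only total inhibition.

Begin by titrating a few known inhibitors, one of them partial, and plotting both lux and the assay below against Yop bands on gels. Evidence for the threshold is thin and the miss rate is unknown. If lux follows partial inhibition in your hands, your existing screen can stand.

For the rescreen, grow cells carrying YopM–β-lactamase at 26 °C in low calcium. Put 25 µl in each well of 384-well plates with about 50 µM compound, and shift to 37 °C for two hours. Spin, transfer 10 µl of supernatant into 10 µl of nitrocefin (500 µg/ml), wait 30 minutes, and read absorbance at 490 nm.

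After allowing for cell density, inhibition is 1 − (A_compound − A_yscN)/(A_vehicle − A_yscN). Let replicate scatter determine the cutoff, with about 30% as your detection goal. **Advance whatever repeats, even if its lux value was normal.**

Discard compounds that are toxic or inhibit β-lactamase, then run your gels. Look at native translocators as well as effectors, since inhibition can vary by substrate and assay.

Your lux data now help with mechanism. Retest the hits that dimmed it at 37 °C in high calcium, with an lcrF deletion to prove that further dimming is measurable. Dimming confined to low calcium points to feedback. Dimming in both media points to expression, and calls for checks of unrelated genes and virulence plasmid copy number.

Finish with translocation assays, inspecting the host cells for damage. Both broth screens will miss compounds that act solely on translocation.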